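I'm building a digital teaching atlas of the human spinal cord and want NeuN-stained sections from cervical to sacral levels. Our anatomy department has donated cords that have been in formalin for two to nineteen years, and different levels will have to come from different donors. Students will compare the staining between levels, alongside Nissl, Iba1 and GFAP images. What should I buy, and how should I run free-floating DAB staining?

Start with mouse monoclonal Abcam ab104224 at 1:5,000, and confirm that it stains your nineteen-year cord before committing the collection. It can reveal cortical neurons after twenty years in formalin. The rabbit monoclonal ab177487, although good at one year, may show next to nothing from five onward. Shopping by citation count or clonality could therefore leave you with an atlas of apparently empty gray matter.

For the pilot, take 50-μm frozen sections from the oldest and newest cords, at the same level if possible. Include a second NeuN antibody with its appropriate secondary. The evidence is thin, concerns prefrontal cortex, and is not consistent across laboratories, so let your own cord sections decide.

Retrieve antigen by heating tubes of sections in boiling water for 20 minutes, using 10 mM citrate at pH 6.0 with 0.05% Tween 20. Chill on ice and quench peroxidase. Permeabilize for an hour in 50% ethanol, then block with 10% goat serum plus 1% albumin for two hours. The primary stays on for 18 hours at room temperature. Next come biotinylated anti-mouse IgG (1:200) and avidin-biotin complex, an hour apiece, with washes between. Watch both pilot cords develop in glucose oxidase-nickel-DAB, expecting about ten minutes, and adopt one time for the whole atlas.

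Look for dark nuclei and some cytoplasmic label in the gray matter. Should the old cord alone stay pale, confirm its neurons with cresyl violet and test another antibody.

Your students could also mistake storage effects for differences between levels. Longer fixation tends to weaken NeuN, Nissl and especially Iba1, whereas GFAP may strengthen, so one brightness adjustment cannot equalize the panels. Assemble each comparison from similarly fixed cords and scan at identical settings. For any intensity figures, average within donors and regress each stain against fixation years, retaining duration as a covariate wherever matching fails.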